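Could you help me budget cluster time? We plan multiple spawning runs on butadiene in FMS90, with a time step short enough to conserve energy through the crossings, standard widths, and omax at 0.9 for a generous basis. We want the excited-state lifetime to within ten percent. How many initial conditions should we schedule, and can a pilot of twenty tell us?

Integration error is the usual concern near crossings, but your time step already addresses that. I would look first at the setting you call generous, because it governs two tests that pull in opposite directions. When a candidate must score above a number on one test and below it on another, moving that number far either way rejects good candidates. Every replicate inherits the same bias, so averaging cannot remove it.

Your candidates are the children that carry population to the lower state. I suspect that 0.9 will exclude useful ones, although the size of the effect in butadiene needs checking. You could buy a narrow error bar around a lifetime that is too long.

In FMS90, omax is both the minimum parent-child overlap at spawning and the maximum overlap with existing functions after back-propagation. A high value fails children on the first test, and a value near 0.1 fails them on the second. Run your twenty pilots at 0.5, then repeat the same initial conditions at 0.4 and 0.6. If the populations agree, use the scatter and cost at 0.5 to size the campaign. If they differ, first count accepted spawns and find which test rejects the rest.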